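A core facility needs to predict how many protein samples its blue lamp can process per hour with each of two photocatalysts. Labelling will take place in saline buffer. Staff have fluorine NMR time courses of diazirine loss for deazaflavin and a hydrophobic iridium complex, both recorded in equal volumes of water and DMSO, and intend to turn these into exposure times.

Suppose diazirine disappears at a fractional rate kC, where C is the surviving catalyst concentration. The fraction remaining is then exp(−k∫C dt), so catalyst loss can masquerade as a small k.

Irradiated deazaflavin oxidises DMSO to dimethyl sulfone, making C fall faster. The existing curve therefore overestimates the exposure needed in buffer, by a poorly established margin.

It follows that deazaflavin must be remeasured in PBS containing only the 2% DMSO from stocks. Illuminate argon-sparged 10 µM catalyst and 100 µM diazirine at 450 nm for 1, 2, 5 and 15 minutes, normalising to a dark control. Estimate exposure from that curve, then verify it on protein in air.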